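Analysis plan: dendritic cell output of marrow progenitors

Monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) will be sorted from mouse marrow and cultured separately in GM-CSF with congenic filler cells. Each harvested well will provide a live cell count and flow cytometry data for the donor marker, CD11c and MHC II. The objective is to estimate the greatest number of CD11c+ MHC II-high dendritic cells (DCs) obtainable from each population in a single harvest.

The conventional endpoint is one harvest at days 6–9, which would underestimate GMP output. MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak after the second week. A two-day extension would not close that gap.

Cultures will therefore run for 21 days, with half the medium replaced by fresh GM-CSF medium every three to four days. Separate replicate wells will be harvested by gentle pipetting on days 7, 14, 17 and 21.

The primary outcome will be donor DC yield, calculated as live cells × donor fraction × DC fraction among donor cells. Each population's harvest day will be the one with the highest mean yield. Percentages will not decide it, because they can rise while numbers fall.

Few DCs in GMP wells on day 7 will not count as failure. Late GMP-derived DCs should be mainly CD32b-positive, but origin will be assigned by the congenic marker. Phenotypic differences between the two peak harvests will be reported as confounded with culture age.

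The expected GMP window, days 16–21, rests on one laboratory's work, and this time course will check it in our medium.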